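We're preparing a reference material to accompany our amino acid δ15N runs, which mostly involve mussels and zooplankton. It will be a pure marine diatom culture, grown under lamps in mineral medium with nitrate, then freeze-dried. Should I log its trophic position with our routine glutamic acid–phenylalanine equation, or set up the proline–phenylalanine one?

Both formulas borrow a fixed enrichment per feeding step, and they mislead when an organism's real enrichment differs. That is how the routine equation can put killer whales two levels too low. Proline, as TP = 1 + (Pro − Phe − 3.1)/4.5, is more plausible in Norwegian killer whale skin, although findings vary between labs and anyone adopting it should verify it against known diets.

For that error to arise, however, something has to have been eaten. Your diatoms make their amino acids from nitrate, so there is no feeding step to mismeasure. Keep your routine formula, TP = 1 + (Glu − Phe − 3.4)/7.6, and expect a value close to 1.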